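Perfluorocarbon emulsions are supposed to label immune cells so that they can be followed by imaging. I've been reading that overnight labelling of human blood cells can leave very few detectable monocytes, though viability looks normal. They possibly cling to the flask, or withdraw the marker used to count them.

Then there are crabs, whose hormone-storing organs hold one molting hormone mainly in small, easily torn regions. Leave those behind during dissection, and the store seems spent. The link, certain for crabs and tentative for monocytes, is that collection misses a special part of what is sought.

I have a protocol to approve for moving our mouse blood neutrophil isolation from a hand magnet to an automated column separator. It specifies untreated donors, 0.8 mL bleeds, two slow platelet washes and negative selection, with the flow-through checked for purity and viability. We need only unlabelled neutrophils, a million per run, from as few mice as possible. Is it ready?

Not until someone examines what stays behind, because checks on the product can't reveal a subgroup that never reached it. The column is my flask, and neutrophils carrying platelets could be my torn-off regions. Purity might reassure me while I used twice the mice necessary.

Bound platelets are common on mouse neutrophils, resist slow washes and lower negative-selection recovery, probably because the aggregates are discarded. Whether this instrument loses them needs checking, so I'll count Ly6G-positive cells and their CD41-positive share in input and flow-through.

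If aggregates are plentiful and vanish, more careful collection is unlikely to help as it might with a crab. I'll request approval to deplete donor platelets, using about 2 µg/g intravenous anti-GPIbα several hours before bleeding, with isotype controls. A two- to threefold gain is plausible but weakly documented. I'll sign off once platelets drop over 90% and recovery improves with CD62L and CD11b steady.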